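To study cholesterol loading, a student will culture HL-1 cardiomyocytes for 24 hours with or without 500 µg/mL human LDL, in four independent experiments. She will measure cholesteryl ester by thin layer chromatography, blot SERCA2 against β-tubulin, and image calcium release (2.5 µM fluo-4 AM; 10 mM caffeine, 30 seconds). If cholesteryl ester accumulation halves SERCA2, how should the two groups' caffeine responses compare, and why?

Caffeine at 10 mM opens ryanodine receptors and empties the sarcoplasmic reticulum within seconds, so 30 seconds is ample and the peak reflects stored calcium. That store balances SERCA2 uptake against leak and release. Halving the pump should lower it, though less than proportionally, because leak also falls as the store shrinks.

Dye saturation could conceal the difference. Fluo-4's dissociation constant is roughly 0.35 µM in solution and nearer 1 µM in cells, comparable to likely peaks of roughly 0.5–1 µM. Some compression is expected, but erasing the difference would require both peaks to reach several micromolar.

Nonspecific membrane disturbance is another possibility. However, 500 µg/mL of LDL protein is roughly 1 µM particles, comparable to plasma levels, and native LDL is not a detergent. Damage sufficient to drain stores independently is unlikely, and the question already attributes the SERCA2 loss to cholesteryl ester.

The LDL-treated cells should therefore show a smaller caffeine transient, with lower peak ΔF/F₀ and area, probably reduced by less than half, because fewer pumps stored less calcium beforehand. Decay during caffeine should change relatively little, since open release channels defeat reuptake and sodium-calcium exchange removes most of the calcium. Refilling after washout should be slower.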